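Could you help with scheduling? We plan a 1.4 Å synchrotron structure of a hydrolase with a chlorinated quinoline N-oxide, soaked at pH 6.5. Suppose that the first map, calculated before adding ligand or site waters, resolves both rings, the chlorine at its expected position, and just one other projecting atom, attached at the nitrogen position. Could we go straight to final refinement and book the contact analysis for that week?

Model bias would be the standard objection, but that map will never have seen your ligand.

You are, though, using a high-energy probe on a fragile group, and such probes can substitute their products for your sample. A discharge ion source in very dry gas, for instance, breaks up the ketones it is supposed to weigh intact. For quinoline N-oxides, the danger is oxygen moving onto a ring carbon, apparently during exposure, which would invalidate contacts drawn from the supplied structure.

Migration would put oxygen density beside carbon. In the map you describe, the fused rings and chlorine establish orientation, and the only remaining substituent is on nitrogen. That identifies the N-oxide in the irradiated crystal itself.

Given that map, book the analysis. Generate the usual restraints from the synthesised compound, finish refinement, and deposit it as the N-oxide.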